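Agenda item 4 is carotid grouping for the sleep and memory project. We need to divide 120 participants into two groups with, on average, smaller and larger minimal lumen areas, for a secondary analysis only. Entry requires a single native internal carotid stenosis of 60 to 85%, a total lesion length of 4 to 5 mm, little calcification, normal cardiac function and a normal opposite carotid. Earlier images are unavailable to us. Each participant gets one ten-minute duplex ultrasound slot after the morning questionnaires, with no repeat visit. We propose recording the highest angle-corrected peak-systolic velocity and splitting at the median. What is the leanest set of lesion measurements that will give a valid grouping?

The required result is a difference in average minimal lumen area between two groups, so some individual misclassification is tolerable. Velocity equals flow divided by area, and a median split will work provided that velocity generally rises as the lumen narrows across the enrolled range.

The main threat is reversal of that relationship. Near occlusion, a lesion restricts flow so much that velocity falls, and the tightest arteries can enter the slow group. Here, however, stenosis is capped at 85%, and lesions are only 4 to 5 mm long, which limits viscous resistance. Velocity may flatten towards the upper limit, but those cases should still lie well above the median. The nearly uniform length also means that measuring it again would add almost nothing to the ranking.

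The next consideration is whether flow varies for unrelated reasons. Normal cardiac function excludes low output, a normal opposite carotid excludes compensatory flow from contralateral disease, and a single native lesion excludes tandem narrowing and stent effects. Differences in blood pressure, collateral supply and original vessel size remain. These will exchange some participants near the median, but are unlikely to erase or reverse the contrast between groups of sixty.

Finally, the measurement must be obtainable in one visit. With little calcification, shadowing should seldom conceal the jet, and ten minutes is adequate for a routine sweep through one short lesion with angle correction. Direct measurement of a residual lumen only a millimetre or two across would be limited by resolution and irregular shape, while a velocity ratio would mainly adjust for flow differences that the entry criteria already restrict. Earlier images are unnecessary because the grouping concerns the present lumen.

Record only the highest angle-corrected peak-systolic velocity and split at the median, as proposed. The higher-velocity group can be taken, with good confidence, to have the smaller average minimal lumen area. No additional lesion measurement is needed.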